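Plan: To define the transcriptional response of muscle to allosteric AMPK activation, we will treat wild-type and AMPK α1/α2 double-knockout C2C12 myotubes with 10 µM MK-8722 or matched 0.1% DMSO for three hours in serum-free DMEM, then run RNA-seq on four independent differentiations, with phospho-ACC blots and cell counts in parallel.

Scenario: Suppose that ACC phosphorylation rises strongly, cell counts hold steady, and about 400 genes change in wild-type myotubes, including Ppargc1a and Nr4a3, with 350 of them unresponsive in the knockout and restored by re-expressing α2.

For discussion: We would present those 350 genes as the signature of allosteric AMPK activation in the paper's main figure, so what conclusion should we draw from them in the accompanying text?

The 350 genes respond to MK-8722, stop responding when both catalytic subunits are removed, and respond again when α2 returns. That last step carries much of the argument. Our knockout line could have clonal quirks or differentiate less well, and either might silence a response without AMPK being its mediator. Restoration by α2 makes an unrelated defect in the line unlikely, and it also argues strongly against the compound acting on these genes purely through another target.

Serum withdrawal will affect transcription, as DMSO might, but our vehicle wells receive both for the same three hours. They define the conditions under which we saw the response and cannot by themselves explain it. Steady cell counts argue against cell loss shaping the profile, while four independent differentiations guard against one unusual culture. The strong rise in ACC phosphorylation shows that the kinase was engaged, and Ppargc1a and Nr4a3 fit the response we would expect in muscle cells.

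Does any of this tell us how the kinase was switched on? MK-8722 binds AMPK directly at nanomolar concentrations, but we are applying 10 µM with no serum to bind it. If that much compound also impaired mitochondria, rising AMP would activate the same kinase. That route would raise phospho-ACC, vanish in the knockout and return with α2, just as direct activation would. Myotubes could also survive three hours of such stress, so steady counts do not exclude it.

We should therefore describe the 350 genes as an AMPK-dependent response to 10 µM MK-8722, restored by α2, and say that energy stress may contribute. Before putting allosteric on the main figure, we should titrate downward in the same medium, find the lowest dose that still gives strong ACC phosphorylation, and check that it leaves oxygen consumption unchanged. We can then repeat the expression comparison at that dose and build the signature from the genes that still respond.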